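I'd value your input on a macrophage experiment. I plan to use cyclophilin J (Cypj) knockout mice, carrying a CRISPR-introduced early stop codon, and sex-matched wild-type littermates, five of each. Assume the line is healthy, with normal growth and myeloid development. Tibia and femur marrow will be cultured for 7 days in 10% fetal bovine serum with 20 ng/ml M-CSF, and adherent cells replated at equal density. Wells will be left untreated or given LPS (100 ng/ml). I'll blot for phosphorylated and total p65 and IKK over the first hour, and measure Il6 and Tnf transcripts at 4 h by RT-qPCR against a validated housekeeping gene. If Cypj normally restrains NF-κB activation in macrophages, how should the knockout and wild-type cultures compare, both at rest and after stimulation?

I first ask what removing a brake should do when the pathway is barely running. Resting macrophages hold most NF-κB in the cytoplasm through IκB, and IKK has little upstream drive. Losing a restraint on activation should therefore show mainly after LPS.

Could the two marrows yield different proportions of macrophages, so that I would be comparing mixtures? To create a twofold difference that way, one culture would need roughly half the macrophage fraction of the other. Seven days in M-CSF followed by replating adherent cells normally gives around 90% macrophages or better. With normal myeloid development and equal plating, the remaining differences should be far too small. A CD11b and F4/80 stain would confirm that.

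I also wonder whether 100 ng/ml LPS, a strong dose, could hide the effect. It might compress differences at peak phosphorylation, but an hour's time course also captures the rise and decline, and transcripts at 4 h reflect signalling accumulated over time. I would not expect it to erase a meaningful effect.

So I expect both genotypes to show low, similar phosphorylation and cytokine transcripts at rest, with at most a slight elevation in the knockout. After LPS, both should respond, but knockout cells should show stronger or longer-lasting p65 and IKK phosphorylation relative to total protein, and more Il6 and Tnf mRNA at 4 h. Total p65 and IKK should remain comparable. The IKK increase assumes that Cypj acts at or above that kinase. The design is suitable as it stands.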